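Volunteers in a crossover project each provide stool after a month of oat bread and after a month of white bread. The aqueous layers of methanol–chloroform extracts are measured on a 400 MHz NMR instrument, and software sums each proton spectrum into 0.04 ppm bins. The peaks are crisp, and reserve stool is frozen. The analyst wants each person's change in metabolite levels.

Each bin collects metabolite area A plus any broad signal beneath it, of average height h. The paired change is thus ΔA + 0.04Δh. Stool extracts can carry different backgrounds at each visit despite crisp peaks, so neither pairing nor normalization cancels Δh.

If equally scaled traces separate between peaks at 1–5 ppm, eliminate h first. Ideally, pass fecal water from every visit through thoroughly washed 3 kDa filters. Failing that, filter matched portions from both periods as benchmarks.

Since background varies slowly, a neighborhood's lowest value approximates it. Replace each phased intensity y(i) by y(i) − min[y(i−n), …, y(i+n)], with n equal to the search width divided by the point spacing in hertz. Remove the remaining offset by subtracting the result's average over its empty first sixteenth.

The starting width of 175 Hz comes from rat samples at 700 MHz, so try several and adopt the one that best reproduces your benchmark baselines for all visits. Drop the water region and bin again. Accuracy remains unproven, so check important metabolites with known additions.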